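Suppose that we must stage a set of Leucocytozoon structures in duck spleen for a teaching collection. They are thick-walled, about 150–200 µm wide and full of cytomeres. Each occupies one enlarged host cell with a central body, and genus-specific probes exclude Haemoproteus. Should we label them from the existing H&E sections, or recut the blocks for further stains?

Confusion with Haemoproteus is the first concern, and the probes dispose of it. The subtler question is whether a large outline might enclose something other than it suggests. Ordinary meronts massed in a blood vessel can present a thick wall and cytomeres, and so be misnamed a megalomeront.

That mistake depends on having only size, wall and contents to go by. Here each parasite lies within a single host cell whose hugely enlarged nucleus, the central body, is in view. A vessel full of separate meronts does not have that arrangement, which is the accepted criterion for a Leucocytozoon megalomeront.

Use the existing sections. Label the structures as megalomeronts, point out the central body in each caption, and leave the blocks uncut.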